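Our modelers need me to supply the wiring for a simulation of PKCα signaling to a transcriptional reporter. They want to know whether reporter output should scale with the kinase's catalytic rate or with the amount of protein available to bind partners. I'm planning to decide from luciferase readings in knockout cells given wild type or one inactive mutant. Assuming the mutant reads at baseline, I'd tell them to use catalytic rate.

Every prediction they make would inherit that choice, and one baseline reading can't justify it. PKCα D463N and D463H both lack activity but behave differently in U87MG cells, probably because of their unequal affinity for ATP. My mutant might have lost the very binding role I'd be ruling out. The picture varies by laboratory, so our reporter line needs its own check.

I'll read luciferase with both mutants, wild type and empty vector, after matching protein amounts near the endogenous level. I'll also compare dephosphorylation, turnover and detergent partitioning after PMA, and put more faith in the mutant that the cells handle like wild type.

Rescue by either would show that output is possible without catalysis here, though a signal above wild type would make me suspect a bypass. Failure of both would send me to ATP-binding measurements and then acute inhibition, allowing for inhibitors' own effects on conformation. For now, I'm telling the modelers to keep both wirings until I have all four readings.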